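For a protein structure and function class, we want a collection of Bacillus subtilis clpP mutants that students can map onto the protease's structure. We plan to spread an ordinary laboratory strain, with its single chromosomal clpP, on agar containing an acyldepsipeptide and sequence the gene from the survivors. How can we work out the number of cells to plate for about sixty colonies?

Start from how a colony arises. A cell acquires a resistance mutation during growth, and it or its descendants then survive on the plate. If a fraction f of cells is resistant, plating N viable cells gives about N × f colonies. For C colonies, you therefore need N = C/f.

Choosing f becomes troublesome when someone adds gene copies to hide mutations in the known target. In an engineered B. subtilis strain with two extra expressed clpP copies, one mutated copy is enough for acyldepsipeptide resistance. The frequency stays near the single-copy value, so multiplying per-copy frequencies predicts far too few colonies.

Your strain has one copy, and mutations in it are exactly what you want. There is nothing to hide, and the ordinary calculation holds. With f at about one per million, N = 60/10⁻⁶, or roughly 6 × 10⁷ cells.

Colonies from one culture can descend from the same mutant, so divide that total among independent cultures. Run the usual selection, purify the survivors and sequence clpP for the class.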